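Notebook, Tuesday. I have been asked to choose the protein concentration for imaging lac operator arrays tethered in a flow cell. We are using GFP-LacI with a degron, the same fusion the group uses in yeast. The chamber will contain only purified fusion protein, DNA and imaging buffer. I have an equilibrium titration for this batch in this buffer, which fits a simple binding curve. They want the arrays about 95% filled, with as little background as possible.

The usual approach is to calculate occupancy from free concentration and Kd, and its flaw is that it counts dissociation as the only way a site empties. In a cell, a degron can get bound LacI destroyed before it lets go. The apparent Kd then becomes (koff + kdeg)/kon, and spots can be much dimmer than the background would suggest. For live imaging, I would want stable protein from a weak promoter.

Does that apply to my chamber? It holds purified protein, DNA and buffer. There is no ubiquitination machinery or proteasome to act on the degron, so kdeg is effectively zero. Any direct effect of the tag on binding is already included in the titration, which used this very batch.

I will go ahead with the ordinary calculation. Rearranging θ = C/(C + Kd) gives C = Kd × θ/(1 − θ), so 95% occupancy needs 19 times the measured Kd. I will flow in that concentration until the spots stop brightening and then image. The construct can stay as it is.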